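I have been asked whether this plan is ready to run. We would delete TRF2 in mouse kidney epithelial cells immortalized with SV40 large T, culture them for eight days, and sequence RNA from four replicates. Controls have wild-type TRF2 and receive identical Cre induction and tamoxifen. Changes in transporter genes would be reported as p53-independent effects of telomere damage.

Most people would ask about toxicity from Cre or tamoxifen, but the controls receive both.

What holds my attention is that a protein is counted as absent when it is only being held down. Such a block can leave a fraction working, and that fraction may be ample if the stimulus is intense or little is needed. I remember this from colicin N, an antibacterial protein that binds surface sugars. Cutting the supply of a required sugar barely reduces the potassium leakage it causes, possibly because some receptor remains, whereas removing the attaching enzyme abolishes leakage.

Large T resembles the interrupted supply, since the p53 gene is still there. Eight days of uncapped telomeres could activate enough p53 to alter transporter genes, and we would wrongly credit another pathway.

Mouse fibroblasts with large T are not effectively p53-null: they induce p53 targets and stop proliferating after TRF2 deletion, probably for this reason. The evidence is narrow, so for kidney cells I have only a suspicion. I will ask for a pilot first, with quantitative PCR for Cdkn1a, Mdm2 and Gdf15 on day eight against the controls. The sequencing analysis must also test the Hallmark p53 set. If the targets rise together, we drop "p53-independent" unless the transporter changes persist with the p53 gene deleted.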